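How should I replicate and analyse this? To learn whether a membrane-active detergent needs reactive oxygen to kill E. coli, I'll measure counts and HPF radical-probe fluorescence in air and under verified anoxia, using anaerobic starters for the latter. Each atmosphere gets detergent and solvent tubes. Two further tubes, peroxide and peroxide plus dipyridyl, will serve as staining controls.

A chelator in a membrane study makes me look at which treatments meet, since a suppressor can act unexpectedly in cells under a second stress. Dipyridyl, though harmless alone, can amplify a membrane-active agent's radical signal, DNA damage and killing. Reports vary, so anyone combining them should check that the signal really falls. But that interaction needs both substances to reach the same cells, and your dipyridyl goes only into a peroxide tube. It cannot affect the detergent comparison.

Go ahead with at least three independent cultures per atmosphere. For each, calculate log10(solvent CFU / detergent CFU), then report the difference between atmospheres with its confidence interval, alongside HPF. If killing is undiminished without oxygen, conclude that reactive oxygen isn't required, although it may still contribute in air.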